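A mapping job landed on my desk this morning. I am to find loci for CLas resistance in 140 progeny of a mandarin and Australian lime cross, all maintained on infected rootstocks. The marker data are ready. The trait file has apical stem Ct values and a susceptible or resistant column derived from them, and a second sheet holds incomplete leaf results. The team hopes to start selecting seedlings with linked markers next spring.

Before scanning anything, I need to rebuild that trait column. Stem DNA probably reflects delivery from the rootstock, including dead cells, as well as any growth in the scion. Progeny with negative leaves and nontransmitting budwood can have positive tips, occasionally at susceptible levels. Mislabeling them could weaken a real locus and send us selecting on the wrong markers. A tighter stem cutoff wouldn't cure that.

I'll code progeny as susceptible only for reproducible leaf infection or transmission like the susceptible controls. Apparent resistance will require an infected rootstock and negative leaves, recipients and regrowth, with controls positive. Everything else stays unresolved, and failed grafts are missing observations.

That means requesting repeated midrib and flush tests, plus apical budwood grafts onto healthy sweet orange, read at 12 and 24 months. The final request is a cutback to 5 cm above the union, with new leaves tested 30 days afterward.

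For spring, I can offer only a provisional map from completed leaf data. This stem behavior is known from few genotypes, so I'll map stem Ct separately and see whether the peaks agree.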